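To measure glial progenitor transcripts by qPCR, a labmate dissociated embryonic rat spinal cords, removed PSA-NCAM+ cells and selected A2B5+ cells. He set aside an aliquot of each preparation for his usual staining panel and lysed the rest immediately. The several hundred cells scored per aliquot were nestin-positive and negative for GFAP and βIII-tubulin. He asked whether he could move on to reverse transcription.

Yes, he can proceed. Immediate lysis misleads when postmitotic neurons share the A2B5+/PSA-NCAM− profile, as in E15 rat dorsal telencephalon, where they account for most sorted cells. Such preparations need about a week in defined bFGF medium on fibronectin/laminin, with two passages, to shed the neurons. His fresh aliquots already lack βIII-tubulin, so there is no neuronal population to remove. Culturing would cost a week and could change expression. He should make cDNA from the existing lysates and run the qPCR with his normal controls.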